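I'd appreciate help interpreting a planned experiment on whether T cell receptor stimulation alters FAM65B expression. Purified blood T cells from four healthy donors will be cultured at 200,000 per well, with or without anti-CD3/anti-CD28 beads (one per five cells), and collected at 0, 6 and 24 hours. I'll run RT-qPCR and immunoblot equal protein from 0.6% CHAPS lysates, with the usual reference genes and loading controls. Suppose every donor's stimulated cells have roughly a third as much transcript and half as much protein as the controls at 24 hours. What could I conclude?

Anti-CD3/anti-CD28 beads cluster the T cell receptor complex and supply costimulation, while the bead-free wells experience everything else about isolation and culture. RT-qPCR then reports transcript relative to your reference genes, and the blot reports FAM65B as a share of CHAPS-soluble protein.

Leaving the circulation and sitting in medium could shift FAM65B expression by itself. However, your comparison is between cells from the same donor that have spent the same 24 hours in culture, so both groups share that drift and it cannot account for the gap. Comparing the unstimulated 0- and 24-hour samples will show how much drift there was.

You could therefore conclude that CD3/CD28 stimulation lowers FAM65B expression in human blood T cells, by about two-thirds for the transcript and half for the protein at 24 hours, consistently across four donors. The smaller protein change is reasonable, since existing protein takes time to turn over. The 6-hour samples will help show how early the decline begins and whether the transcript falls first.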